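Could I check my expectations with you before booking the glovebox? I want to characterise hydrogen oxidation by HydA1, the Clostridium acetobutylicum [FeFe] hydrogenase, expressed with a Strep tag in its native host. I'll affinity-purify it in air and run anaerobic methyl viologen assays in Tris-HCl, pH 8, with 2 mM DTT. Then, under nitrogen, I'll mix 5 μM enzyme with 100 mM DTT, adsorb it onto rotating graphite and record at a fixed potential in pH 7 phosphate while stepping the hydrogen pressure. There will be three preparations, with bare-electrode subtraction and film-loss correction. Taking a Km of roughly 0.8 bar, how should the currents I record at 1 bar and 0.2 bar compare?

The step that stops me is purifying in air. Oxygen irreversibly destroys the H-cluster of this hydrogenase, in roughly seconds to minutes at air saturation, and lysis plus a Strep column takes an hour or more. DTT won't rebuild the cluster, and moving under nitrogen afterwards is too late.

Could a surviving fraction be enough? Intact molecules should have a normal Km, and the amount of enzyme cancels in a ratio, so partial loss would be tolerable. But this exposure lasts many half-lives. I'd expect almost no methyl viologen activity, and currents close to bare graphite at both pressures in all three preparations. Neither correction can recover that signal, so you'd have no meaningful ratio.

With active enzyme, you'd get 1/(0.8 + 1) = 0.56 of the maximum current at 1 bar and 0.2/(0.8 + 0.2) = 0.20 at 0.2 bar, about a 2.8-fold difference. To see that, book the glovebox for lysis and purification too, harvest anaerobically, use degassed purification buffers with about 2 mM dithionite, and confirm activity before making films.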